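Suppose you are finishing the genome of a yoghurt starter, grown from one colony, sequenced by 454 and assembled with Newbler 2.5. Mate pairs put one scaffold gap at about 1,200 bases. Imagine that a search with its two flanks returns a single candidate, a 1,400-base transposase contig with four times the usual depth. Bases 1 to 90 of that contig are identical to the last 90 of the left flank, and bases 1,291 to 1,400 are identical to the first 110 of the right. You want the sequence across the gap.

**1. Can these three pieces be merged by their end overlaps in the ordinary way?**

Yes. Ordinary merging runs into trouble in Newbler 2.5 assemblies when a contig represents several copies of a repeat and ends in sequence that suits only one of them. At the other locations the alignment stops before the contig does, and the foreign tip has to be identified and removed. The transposase and the high depth do suggest a repeat here. However, the left match begins at base 1 and the right match finishes at base 1,400, and each reaches the very end of its flank. Both tips agree with this location, so there is nothing to trim.

**2. How is the joined sequence built, and how much does it add?**

Keep the left flank whole, append bases 91 to 1,290 of the candidate, and continue with the whole right flank. Each shared stretch then appears once, as in any overlap merge. The new sequence measures 1,400 − 90 − 110 = 1,200 bases, which agrees with the mate-pair estimate. A fill well below the estimate could have meant tandem copies, and one well above it could have meant that some cells lack the element. The length suggests neither.

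**3. What remains to be done before the gap is called closed?**

Make the checks that any fill receives. Map the reads to the joined sequence and look for pairs with the expected orientation and spacing across both junctions, each with one mate in unique flanking sequence. Look also for clipped reads that run straight from one flank into the other, because perfect overlaps do not exclude a version without the insertion. If such reads support a direct join, record that version as a variant. If the pairs fit and no direct join appears, enter the untrimmed 1,200-base fill and mark the gap closed.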